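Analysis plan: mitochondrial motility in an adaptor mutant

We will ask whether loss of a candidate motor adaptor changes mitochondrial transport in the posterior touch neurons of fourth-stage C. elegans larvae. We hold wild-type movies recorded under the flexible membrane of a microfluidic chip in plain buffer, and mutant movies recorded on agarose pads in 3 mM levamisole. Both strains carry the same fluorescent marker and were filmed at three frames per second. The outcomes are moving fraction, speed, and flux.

The existing movies cannot establish a genotype effect, because only the mutants received levamisole. At this dose, the drug roughly doubles the fraction of mitochondria that move while lowering anterograde speed by about a quarter. A mutant with normal transport could therefore appear to have more mobile but slower mitochondria.

The primary comparison will use new recordings of both genotypes in the chip without drug. To interpret the older movies, we will also calibrate our preparation.

1. We will assign stage-matched wild types to chip alone, levamisole on agarose, or levamisole in the chip. Both chip groups will have the same pressure, and both drug groups the same dose and exposure time.

2. We will fix the axonal region and movie length. Movement will mean at least 0.6 μm over five frames. In every group, we will confirm that stationary jitter stays below this threshold and that small, faint mitochondria are equally detectable.

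3. For each animal, moving fraction will be the number moving divided by the total. Flux per hour per 100 μm will be 100 × number moving / (hours recorded × micrometers observed). Speed and flux will be split by direction. Each outcome will be reported separately, since the drug can push them opposite ways.

4. Starting with about 15 animals per group, we will compare fractions by analysis of variance with corrected pairwise tests. Flux is noisier, so pilot variance will determine its sample size.

5. If the combined group resembles the drug-only group, we will attribute the difference between preparations to levamisole. If it resembles the chip-only group, we will investigate mounting.

Treated and untreated recordings will never be pooled. The expected effect sizes rest on limited evidence for this neuron type, stage, and dose, and the mechanism is unknown. Our conclusions will apply to restrained worms, which may differ from freely moving ones.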